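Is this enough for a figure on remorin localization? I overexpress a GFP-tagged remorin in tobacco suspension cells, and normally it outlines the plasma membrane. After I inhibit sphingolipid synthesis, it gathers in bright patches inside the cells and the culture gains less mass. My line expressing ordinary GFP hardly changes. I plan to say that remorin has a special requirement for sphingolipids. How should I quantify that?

Quantify it against an inert protein that goes to the same membrane. Ordinary GFP needs no membrane delivery, so it can look healthy in cells that mishandle surface proteins generally. Give GFP a plasma membrane anchor, and sphingolipid disruption can send it into puncta and even make it toxic. That is known from yeast, and you will need to check whether tobacco behaves alike.

Make a line expressing GFP with a lipid anchor that works in plants, under your remorin's promoter in the same vector. Without inhibitor, it should outline the cells, grow normally and accumulate about as much protein as your remorin line.

Treat all the lines together at a dose ordinary GFP cells tolerate. Score patches, then separately work out mass gained with inhibitor divided by mass gained without it for each line.

If anchored GFP responds like remorin, your caption should describe a general problem with membrane-targeted proteins. If remorin responds more, that extra portion is your candidate for a special requirement. If you cannot make the line, say that any abundant membrane-targeted protein might behave this way.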